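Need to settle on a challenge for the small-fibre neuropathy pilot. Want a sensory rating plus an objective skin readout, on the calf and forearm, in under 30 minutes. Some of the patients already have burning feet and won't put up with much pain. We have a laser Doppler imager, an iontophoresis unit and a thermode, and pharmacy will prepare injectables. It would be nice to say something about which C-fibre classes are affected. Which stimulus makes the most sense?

Use histamine iontophoresis, which gives rateable itch and an objective axon reflex flare with little pain. Apply 1% histamine from the anode at 1 mA for 20 seconds, or 0.2 mA for 100 seconds if it stings.

Image baseline and ten minutes of response at each site, rating itch and burning separately. Keep skin near 32°C and measure flare outside the electrode footprint, where direct vasodilation contributes little. Include age-matched controls and exclude recent antihistamine use.

Flare mainly reflects mechano-insensitive C fibres. For a polymodal comparison, you could add 50 µL of intradermal BAM8-22 at 0.04 mg/mL, which largely spares those fibres in healthy forearm skin. However, it gives ratings with little skin response, needs validating on the calf and in patients, and lengthens the visit. I would spend the spare minutes on warm detection thresholds instead, and treat any class assignment as suggestive.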